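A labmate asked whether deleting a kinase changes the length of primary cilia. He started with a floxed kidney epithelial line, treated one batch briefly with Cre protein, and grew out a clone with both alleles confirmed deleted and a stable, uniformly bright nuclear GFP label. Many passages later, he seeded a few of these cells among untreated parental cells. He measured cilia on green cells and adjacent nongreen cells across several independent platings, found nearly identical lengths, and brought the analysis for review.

The usual approach is to compare green cells with their dark neighbors, and its weakness appears when an enzyme and its reporter are delivered to the whole dish by virus. Some cells then make enough enzyme to be altered but too little reporter to be seen. They dilute the control group at any fluorescence cutoff, so one needs green controls from sister cultures given a reporter-only virus.

That cannot happen in these dishes. The deletion was made in a separate batch, the Cre protein is long gone, and the parental cells never met it. The knockout clone is uniformly bright, so a dark nucleus reliably identifies a parental cell. His neighbor comparison is appropriate.

He should keep the analysis, averaging the paired differences within each coverslip and treating independent platings as replicates. If the confidence interval excludes a change large enough to matter, he can report that this knockout clone has essentially the same cilium length as parental cells grown alongside it. There is no reason to add a control virus.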